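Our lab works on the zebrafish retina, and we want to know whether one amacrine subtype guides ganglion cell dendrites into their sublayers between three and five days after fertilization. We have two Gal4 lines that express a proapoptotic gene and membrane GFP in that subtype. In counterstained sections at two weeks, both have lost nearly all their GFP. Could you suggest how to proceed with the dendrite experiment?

The usual approach is to confirm loss in older animals and use either line, but that leaves open whether the cells were gone while the dendrites grew. Dying cells and uncleared fragments may still offer contact cues. In pupal fly brains, Hid can leave about half the membrane signal after two days, despite almost total adult loss. That is a loose guide from one neuron type, and fish may clear much faster, so establish your own timing.

Section ablated and GFP-only larvae from both lines at three, four and five days. Include a line starting a day and a half before stratification, if the cells' birth dates allow. At matching retinal positions and depths, calculate R as mean GFP divided by mean neuropil counterstain. For each day, loss equals 1 − mean R(ablated) / mean R(control).

Proceed with the line that leaves least over those days while preserving general lamination and input targeting. Then compare dendrites between lines. A stronger defect after earlier removal suggests masking by remnants, while normal dendrites support independence only for days when the cells were mostly absent.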